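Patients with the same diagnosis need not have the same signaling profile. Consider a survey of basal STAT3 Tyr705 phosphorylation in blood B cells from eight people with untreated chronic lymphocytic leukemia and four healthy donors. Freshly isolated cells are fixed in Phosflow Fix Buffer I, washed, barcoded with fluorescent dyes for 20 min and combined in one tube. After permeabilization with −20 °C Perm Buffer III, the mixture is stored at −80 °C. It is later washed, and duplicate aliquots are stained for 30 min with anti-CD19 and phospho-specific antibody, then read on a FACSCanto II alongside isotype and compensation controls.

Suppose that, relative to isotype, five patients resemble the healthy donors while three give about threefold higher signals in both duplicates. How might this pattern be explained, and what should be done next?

Fixation stops kinases and phosphatases, preserving the phosphorylation present in the freshly isolated cells. Barcoding gives each donor's cells a distinct dye signature, so they can be pooled and later separated in the analysis. From pooling onwards, all twelve samples share the same permeabilization, storage, antibody concentration and acquisition.

Could day-to-day variation in staining or cytometer performance have produced three high samples? Those three would have to have been stained or read under different conditions from the rest, yet they were in the same tube and passed through the laser intermingled with them. A stronger stain or a change in detector gain would affect all donors together, and would not raise the same three about threefold in both aliquots.

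The pattern is best explained by real differences between patients: three have elevated basal STAT3 Tyr705 phosphorylation, while five are indistinguishable from the healthy donors in this assay. Possible causes include recent exposure to cytokines such as IL-6 or IL-10, autocrine signaling, or weaker negative regulation of JAK activity. Each patient should be plotted individually, since a group mean of about 1.75 times normal would describe none of them.

The next step is to survey a larger cohort to estimate how common the high state is and whether it tracks IGHV status, cytogenetics or clinical course. Resampling these patients would show whether it is stable, and briefly treating their fresh cells with a JAK inhibitor would test what sustains it.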